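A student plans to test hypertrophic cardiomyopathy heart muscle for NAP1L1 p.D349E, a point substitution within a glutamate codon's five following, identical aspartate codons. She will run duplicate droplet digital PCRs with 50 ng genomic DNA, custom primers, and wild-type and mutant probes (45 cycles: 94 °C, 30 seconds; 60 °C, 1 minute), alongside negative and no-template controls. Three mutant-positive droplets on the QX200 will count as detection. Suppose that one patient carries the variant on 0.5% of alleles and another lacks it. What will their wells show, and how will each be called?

The variant sits in a short run of identical codons, so one might wonder whether polymerase errors could create mutant signal from wild-type DNA. Slippage there would mainly add or remove a whole aspartate codon, rather than make the substitution that the mutant probe recognises. Misincorporation could make it, but only a particular change at one position will do, at very roughly one in 100,000 copying events. Because the DNA is partitioned before amplification, that error must also occur in the first cycle or two to form a substantial share of a droplet's product. Later errors remain swamped by wild-type sequence. This should contribute well under one convincing droplet per well on average, and the negative control, carrying the same repeat, shows the actual background.

The true signal is far larger. Fifty nanograms contains roughly 15,000 copies of the locus, so 0.5% corresponds to about 75 mutant copies per reaction. Allowing for volume that is never read, the carrier should show roughly 45–65 mutant-positive droplets in each duplicate, alongside thousands of wild-type positives. About half of the mutant droplets will also contain wild-type DNA and appear double-positive. Poisson correction should return a fraction near 0.5%.

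The other patient should show thousands of wild-type droplets and no mutant ones, or an occasional stray, like the negative control. No-template wells should be blank. The carrier will be called positive, and the non-carrier will be called not detected.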